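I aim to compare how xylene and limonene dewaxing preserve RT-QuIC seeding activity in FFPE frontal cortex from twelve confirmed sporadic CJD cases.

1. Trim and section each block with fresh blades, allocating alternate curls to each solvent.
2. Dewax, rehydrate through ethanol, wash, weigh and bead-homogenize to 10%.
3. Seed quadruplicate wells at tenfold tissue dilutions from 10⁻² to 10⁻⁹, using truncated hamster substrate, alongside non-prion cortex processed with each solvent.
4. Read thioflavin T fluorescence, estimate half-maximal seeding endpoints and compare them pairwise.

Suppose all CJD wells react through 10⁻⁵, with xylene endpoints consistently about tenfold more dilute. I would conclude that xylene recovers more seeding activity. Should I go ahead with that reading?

Let's trace what could move an endpoint tenfold other than recovered seed. Prion deposition is patchy and fixation varies between blocks, but alternate curls share their fixation history and nearly the same anatomy. Neither should favour xylene consistently across twelve cases.

Carryover deserves more thought. Limonene is less volatile than xylene, and leftover solvent or wax could inhibit amplification or alter thioflavin T fluorescence. Negative cortex would not reveal inhibition, because it has no signal to suppress. However, we have washed through ethanol, and any residue is then diluted with the tissue. Inhibition should be strongest in the most concentrated wells, yet all react from 10⁻² through 10⁻⁵. The endpoints fall where residue is over a thousand times more dilute than in wells that already work, so this is an unlikely explanation.

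Then we have the denominator. We weigh after dewaxing, so retained wax or water counts as tissue, and that error would persist through every dilution. But to explain the whole gap, the limonene pellets would need roughly ten times the weight for the same amount of tissue. That would be conspicuous with matched curls, and ordinary wetness differences should be far smaller.

Could xylene processing make the substrate convert spontaneously? The solvent-matched non-prion cortex tests that, and such an artefact should also fade with dilution. Finally, xylene might release or disperse aggregates better, giving more seeding units from the same prion protein. That would still be greater recovery of seeding activity, which is all you claim. It would not establish that limonene destroys seeds.

With the non-prion controls negative, I would go ahead with your reading. I am fairly confident that xylene recovers roughly tenfold more seeding activity under this protocol, and the risk that carryover or weighing explains the gap is low.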